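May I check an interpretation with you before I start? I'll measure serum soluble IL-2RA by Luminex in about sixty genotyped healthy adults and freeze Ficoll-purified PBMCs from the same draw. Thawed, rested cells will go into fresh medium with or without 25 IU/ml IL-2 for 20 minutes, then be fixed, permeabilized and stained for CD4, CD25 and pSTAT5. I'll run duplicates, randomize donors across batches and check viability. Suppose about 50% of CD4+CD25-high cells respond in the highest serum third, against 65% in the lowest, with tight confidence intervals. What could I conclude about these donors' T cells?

I'll start by following a T cell out of the donor. It leaves its plasma during Ficoll separation, is washed, frozen, thawed, washed again and rested, and only then meets IL-2 in fresh medium. Could the donor's soluble receptor still be mopping up the cytokine? The dose is roughly 100 pM, while soluble IL-2RA is typically only tens of picomolar even in undiluted serum and binds with an affinity of roughly 10 nM. After washing, competition from carried-over or newly shed receptor should be negligible. Any difference therefore has to travel with the cells.

Next I wonder whether storage has changed the cell. Its original STAT5 phosphorylation will have faded, and thawing may reduce its responsiveness somewhat. But twenty minutes of IL-2 tests its capacity to signal afresh, which generally survives this handling. To create a fifteen-point gap, damage would have to fall preferentially on high-serum donors. With healthy volunteers, randomized batches and comparable viability, I think that is unlikely.

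Finally, the cell has to land in the CD25-high gate, which contains mostly regulatory cells but also some activated conventional ones. Donors could differ in that mixture or in surface CD25 density, and either could plausibly contribute to a gap of this size. Those would still be real cellular differences, although I couldn't attribute them specifically to regulatory cells without FOXP3 staining. I would compare CD25 intensity using the data already collected.

I would conclude that donors with high serum soluble IL-2RA have a CD4+CD25-high population that is less responsive to this IL-2 dose, with about fifteen percentage points fewer cells phosphorylating STAT5, and that the difference persists away from their serum. I would not conclude that soluble receptor caused it, since IL2RA genotype or prior immune activation could influence both measurements, or that suppressive function is impaired.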